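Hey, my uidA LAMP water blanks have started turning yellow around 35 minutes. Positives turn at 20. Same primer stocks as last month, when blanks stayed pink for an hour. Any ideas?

The likeliest cause is carryover of amplicon from earlier runs. Blanks that used to stay clean for an hour and now turn 15 minutes after the positives fit a low level of contamination.

1. If it's carryover, replace the water, working primer mix and opened master mix. Clean the bench, racks and pipette exteriors with fresh 10% bleach, leave it for ten minutes, then rinse. Use filter tips, set up away from the heat block, and never open finished tubes.

2. The primers may be amplifying each other, which can creep in with repeated thawing, a misdiluted mix or a cooler block. Make a fresh working mix, set up on ice, and load into a block verified at 65°C.

3. The color could be drifting without amplification, because the mix is weakly buffered and absorbs CO2. Suspect this if tubes start out orange or fade gradually, and use a fresh aliquot and fresh water.

To sort it out in one run, set up four blanks per condition in a clean area with clean pipettes. Compare all old reagents, all fresh reagents with primers rediluted from stock, and fresh reagents with the old working primer mix. Add a tube of old mix without primers, and pipette your positive last.

Yellow without primers points to pH drift. If only sets containing old reagents turn, discard those reagents. If all blanks stay pink, your usual bench or pipettes are the source. If even the fresh set turns, reorder the primers, since the stocks may be contaminated.

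If you have a qPCR machine, add a fluorescent LAMP dye and melt the products. A blank matching the positive's peak suggests contamination, while a different peak suggests primer artifacts.

Once clean, make single-use aliquots and consider a dUTP/UDG mix, though it won't destroy old amplicon made without dUTP. For stubborn contamination, move to primers outside the old amplicon. I wouldn't just shorten the cutoff, since weak positives could overlap with these blanks.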